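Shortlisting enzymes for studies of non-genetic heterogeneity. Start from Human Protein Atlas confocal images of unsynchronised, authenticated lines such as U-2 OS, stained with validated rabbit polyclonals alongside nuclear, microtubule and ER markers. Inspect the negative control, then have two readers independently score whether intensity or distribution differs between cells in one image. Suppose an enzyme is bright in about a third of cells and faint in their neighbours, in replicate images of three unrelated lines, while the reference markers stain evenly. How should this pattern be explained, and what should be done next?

If this enzyme eventually proved a false lead, where would I have gone wrong? Probably not in the staining, since bright and faint cells sit side by side with even reference markers. Genetic subclones are also unlikely to produce the same proportion in three unrelated lines.

The antibody is one thing all those images share. A negative control cannot reveal a polyclonal binding a second, variable protein. That binding would have to supply most of the bright signal, which validation makes less likely, although I would check whether the validation covered immunofluorescence.

The more plausible mistake is assuming that I have found a distinct metabolic state. These cultures are unsynchronised, and roughly a third of cells could easily be in S phase or in late S and G2. An enzyme that follows the cycle would reproduce across lines and satisfy both readers. That would still be non-genetic heterogeneity, but of a familiar kind. The fraction alone doesn't establish it, because fluctuating transcription or signalling could look the same.

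I would therefore read this as probably real, non-genetic variation in enzyme abundance, and shortlist it with cell-cycle phase as the first explanation to test. I would compare intensity with integrated nuclear staining and mitotic figures in the existing images, then co-stain with EdU and cyclin B1, confirming the signal by knockdown or endogenous tagging. If phase predicts brightness, I would classify the enzyme as cycle-dependent. If both levels persist within each phase, I would follow tagged cells and their clones to see whether they switch states.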